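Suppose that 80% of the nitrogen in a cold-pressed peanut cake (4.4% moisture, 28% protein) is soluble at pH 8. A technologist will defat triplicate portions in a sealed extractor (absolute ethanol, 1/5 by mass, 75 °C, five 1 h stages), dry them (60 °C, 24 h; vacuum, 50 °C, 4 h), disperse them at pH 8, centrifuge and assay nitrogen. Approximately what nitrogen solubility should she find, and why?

The outcome depends on whether the peanut storage proteins, mainly arachin and conarachin, unfold and aggregate during defatting. Five hours in ethanol at 75 °C is a reasonable concern, since hot aqueous alcohol readily makes seed proteins insoluble. That damage, however, depends strongly on water, which gives the chains the mobility needed to rearrange.

Here, 100 g of cake brings 4.4 g of water into 500 g of ethanol. Even complete transfer gives less than 1% water in the first stage, and fresh solvent makes the later stages drier still. The sealed extractor prevents uptake from the air. Peanut globulins are also quite heat stable, with major unfolding transitions at roughly 85 to 105 °C when hydrated and considerably higher when dry. A large solubility loss would therefore require much wetter solvent or stronger heating. Drying at 60 °C and then 50 °C acts on an already dehydrated meal and should add little damage.

A second possibility is that extraction shifts the nitrogen balance. Ethanol removes some small nitrogenous compounds and phospholipids, but storage proteins are practically insoluble in it. Even if 3% of the total nitrogen were removed, all from the soluble fraction, solubility would fall only to 77/97, or about 79%. Oil removal raises the protein content of the meal above 28%, but does not itself change the soluble proportion, provided that the denominator is the total nitrogen measured in the defatted meal.

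She should therefore find nitrogen solubility close to the starting value, roughly 75 to 80%, with a slightly larger decline possible. The proteins remain too dry to denature extensively, and at pH 8, well above their isoelectric region near pH 4.5, they carry enough negative charge to disperse readily on rehydration.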